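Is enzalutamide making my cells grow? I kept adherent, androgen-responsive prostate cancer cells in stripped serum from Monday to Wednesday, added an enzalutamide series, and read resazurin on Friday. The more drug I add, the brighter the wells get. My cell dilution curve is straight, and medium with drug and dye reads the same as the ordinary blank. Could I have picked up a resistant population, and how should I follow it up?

You probably have no extra cells. Under these conditions, enzalutamide can push resazurin fluorescence above vehicle while DNA and ATP hold steady or dip. Abiraterone acetate can do it too. The signal depends both on how many cells are present and on how quickly each converts the dye, and these drugs seem to speed up conversion.

Neither of your controls tests that. The blank contains no cells, and the dilution curve contains no treated cells. Repeat the experiment with DNA content or direct counts deciding whether anything grew.

1. Confirm that your density and dye incubation are within the linear range. For monolayers, begin with 3% reagent for two hours.
2. Plate vehicle controls in complete and stripped serum. Use the stripped control as your reference, because stripping alone lowers fluorescence, DNA and ATP.
3. Keep your cell-free drug wells to check for direct chemical reduction.
4. At every concentration, measure DNA, ATP and resazurin in matched wells, and examine the cells under the microscope. This is the essential addition.
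5. Subtract each assay's blank and divide by its blank-corrected vehicle value.
6. Calculate R = relative fluorescence / relative DNA. The dye overstates DNA-estimated cell number by 100 × (R − 1) percent.
7. Repeat with independent cultures. If R is consistently greater than one, describe the result as increased reducing activity per unit DNA.

Only pursue drug-stimulated growth if DNA or counts actually climb. If they slip, use a dedicated death assay before saying that cells were killed.

I would leave the mechanism open, since cytoplasmic reductases are a reasonable suspect but remain unproven. The enzalutamide evidence is also limited to a single line in a single laboratory, so your matched wells are how you find out whether, and how strongly, it applies to your culture.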